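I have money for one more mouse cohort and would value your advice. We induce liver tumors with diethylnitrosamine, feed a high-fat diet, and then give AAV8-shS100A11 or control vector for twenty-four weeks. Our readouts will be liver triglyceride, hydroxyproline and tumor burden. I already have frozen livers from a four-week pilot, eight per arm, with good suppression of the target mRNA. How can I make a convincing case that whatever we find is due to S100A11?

The natural first move is a qPCR survey of the S100 family, perhaps backed by a three-day siRNA experiment. Neither would settle it. When S100A11 stays suppressed in the liver for weeks, S100A10 protein can decline while both checks remain reassuring.

Start with your freezer. Blot all sixteen pilot livers for the two proteins, using antibodies that do not cross-react, and measure both transcripts in those samples. Correct for loading or reference genes and set the control mean to 100%. If S100A10 is down only as protein, the loss is probably post-transcriptional. If its message is also down, investigate whether the hairpin hits it or its transcription has changed.

Let that answer shape the cohort. S100A10 depletion tends to lessen fibrosis, so your hydroxyproline values could flatter S100A11 as a target. It also promotes tumors in fatty livers like yours, so real protection could appear as no change.

If the protein has fallen, spend first on an arm that silences S100A10 alone by a comparable amount. You cannot borrow the triglyceride answer from the literature, because labs disagree on whether losing S100A10 improves or aggravates steatosis. Use this arm to find and report the direction, without treating it as a number to subtract, since the effects may not be additive. Next, fund an arm with S100A11 silenced and S100A10 restored to normal, which tests attribution directly. Add a second S100A11 hairpin as well.

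At week twenty-four, redo the blots and qPCR, since suppression may have waned. Count tumors and measure their volumes as distinct outcomes. Do not be discouraged if pilot triglycerides are flat, because four weeks can be too soon.

The evidence for this coupling comes from a different model, and tumor masking is unproven, so your own tissue has the final say. Without preserved or restored S100A10, claim only that the vector treatment produced the outcomes.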